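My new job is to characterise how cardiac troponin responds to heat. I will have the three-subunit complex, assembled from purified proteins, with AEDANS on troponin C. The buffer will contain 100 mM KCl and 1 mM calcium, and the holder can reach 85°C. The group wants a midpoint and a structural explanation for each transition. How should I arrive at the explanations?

Nothing covalent ties the labelled subunit to the other two, so one possible product of heating is that subunit on its own. I can't guess its colour. Losing a neighbour may uncover a probe, but it may equally let the probe settle against the protein that carries it.

If calcium-loaded troponin C shelters the dye when alone, its departure would give a blue step, and I might write that up as aggregation. This is only a suspicion for troponin. Still, AEDANS on myosin's essential light chain can be about 5 nm bluer free than bound, and the blue step on heating those heads probably marks release as the regulatory domain melts.

I will therefore assign steps against the measured free subunit, and keep some labelled troponin C out of the assembly for that purpose. I need spectra of it and of the complex in the same calcium buffer, exciting at 365 nm. Then I will heat both at 1°C/min and track I450/I535. A step that also occurs with troponin C alone doesn't require the complex. One that occurs only in the complex, and heads towards the free subunit's signal, is a candidate for release, which I will test by separating the proteins. If free and bound spectra coincide, I will need an explanation beyond release alone.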